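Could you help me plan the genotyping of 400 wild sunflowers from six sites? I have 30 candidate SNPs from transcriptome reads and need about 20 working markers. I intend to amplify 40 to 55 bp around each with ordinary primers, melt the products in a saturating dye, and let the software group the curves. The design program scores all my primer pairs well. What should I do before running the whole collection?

Your main job is to establish that the sequence beneath the primers does not vary among your plants. Design scores cannot tell you that.

A mismatch on one chromosome can delay its entry into exponential amplification, and it never catches up. The heterozygote then melts more like the homozygote for the well-matched allele, and the software may group them together. This can happen even at a primer's 5' end, where extension still works.

1. Align your reads and any other sequences from these populations. Place both primers so that no known variant falls anywhere beneath them, and keep surplus markers in reserve.
2. Run each assay on about 24 plants drawn from all six sites. Look at both normalised and derivative plots.
3. Count the heterozygote shapes. There should be just one, alongside up to two homozygote curves, usually 0.6 to 2 °C apart. Homozygotes at A/T or G/C SNPs may overlap. Flag any extra heterozygote shape, particularly one with a weak early shoulder that approaches a homozygote.
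4. Run flagged plants again to rule out loading errors. Leave persistent oddities uncalled.
5. With primers outside the assay, sequence about 500 bp centred on the SNP from an unusual heterozygote, a typical heterozygote and a homozygote. Compare both binding sites with your primers. Do not use the short product, in which the primers have overwritten the evidence.
6. Where a binding site varies, switch to a reserve marker. If that SNP is indispensable, type it by sequencing, or move the primer and start validation over.
7. Confirm the surviving assays with replicates and by sequencing plants from every curve group. Include apparent homozygotes, because total loss of one allele gives a normal-looking curve. Do this again whenever you add a population.

Support for the 5' effect is slim, and some such mismatches will be harmless. Comparing sequences with curves in steps 5 and 7 will show how your assays behave.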